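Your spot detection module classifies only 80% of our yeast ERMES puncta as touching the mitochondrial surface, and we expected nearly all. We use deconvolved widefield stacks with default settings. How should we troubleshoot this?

The likeliest cause is a mitochondrial mask or distance cutoff that is too tight, though I can't tell without seeing your images and settings. Overlay the mask on about 30 rejected puncta and inspect them in XY and XZ, alongside the raw data.

- If a faint tubule lies under the spot but outside the mask, lower the threshold or use local thresholding.
- If spots sit just outside a good mask, check how touching is defined. ERMES lies outside a matrix marker, so try allowing 200 to 300 nm from spot centre to surface. Confirm the voxel size, and that spots inside the mask count.
- If the offsets share a direction, especially in Z, register the channels using multicolour beads.
- If offsets vary in live cells, suspect movement and acquire both colours at each plane.
- If spots are absent from the raw data, they are probably deconvolution artefacts. Reduce the iterations or raise the detection threshold.

Tune on a few hand-scored cells, then freeze the settings and test on fresh ones. Also run randomised spot positions within each cell, since a generous cutoff makes much of a yeast cell count as touching. If bright, clearly separate puncta remain, check them with a second tagged ERMES subunit before forcing the number towards 100%. If your tag is on Mmm1, the ER subunit, it can form occasional puncta away from mitochondria without its partners, so exclude those or use tagged Mdm12 or Mdm34.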